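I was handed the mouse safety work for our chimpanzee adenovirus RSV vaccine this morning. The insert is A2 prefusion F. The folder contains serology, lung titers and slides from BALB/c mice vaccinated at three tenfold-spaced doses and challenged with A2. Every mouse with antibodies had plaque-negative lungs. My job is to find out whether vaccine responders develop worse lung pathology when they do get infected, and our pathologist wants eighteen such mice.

These data arise when protection against the matched strain switches on at about the same dose as detectable antibody. I need mice that have responded yet remain susceptible. More A2 is a poor bet, since in Ad26-vaccinated cotton rats it tends to add alveolitis while leaving responders protected. I should pair a mismatched strain with barely sufficient vaccination. Mismatch alone would probably be defeated by cross-protection.

My starting point is the cotton rat recipe: give 2×10⁵ to 6×10⁵ particles, mostly the lower dose, challenge seven weeks later with 10⁵ pfu of RSV B Wash 18537, and collect lungs after five days. Those numbers are unproven for this vector and species. I will first check that the B strain replicates adequately in unvaccinated mice at our ordinary inoculum.

Next I will titrate our lot in two- to threefold steps, looking for seroconversion in about three mice out of four. Group size will be eighteen divided by the fraction with both antibodies and culturable virus. A fraction of 0.3 would mean sixty, plus spares. I will retain a protective-dose arm, because protein vaccines can enhance pathology without recoverable virus.

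Either binding or neutralizing antibody before challenge will count as a response. I will keep seronegative infected, seropositive infected and seropositive protected mice apart, since averaging could bury a modest signal. Each set gets compared with mock, prior-infection and formalin-inactivated vaccine controls, once I have confirmed that the last has significantly more alveolitis than both others.

If we must keep an A2 arm, I will add lung NS1 RT-qPCR normalized to beta-actin, with a cutoff at the mock-challenged geometric mean plus ten standard deviations. I will check it against nasal titers and list it separately, as RNA does not establish infectivity. My report must also say that reassuring mouse lungs cannot establish infant safety.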